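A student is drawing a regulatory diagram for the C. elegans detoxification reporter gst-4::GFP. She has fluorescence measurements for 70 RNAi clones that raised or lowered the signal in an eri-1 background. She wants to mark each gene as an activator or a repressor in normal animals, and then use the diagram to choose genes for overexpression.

**How do these measurements arise?** They come from unusually deep knockdown that also reaches normally resistant tissues, including neurons. Either feature might change an effect's direction.

**Can she copy their signs into her diagram?** She should first retest both backgrounds together, two-sided. Many effects will weaken in wild type, but a few may reverse strongly, making those arrows wrong.

**What should she do with a repeatable reversal?** She should dilute the RNAi bacteria in eri-1. Obtaining the wild-type direction implicates depth; otherwise, she should compare tissue-restricted knockdowns. That arrow awaits a mutant or rescue experiment.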